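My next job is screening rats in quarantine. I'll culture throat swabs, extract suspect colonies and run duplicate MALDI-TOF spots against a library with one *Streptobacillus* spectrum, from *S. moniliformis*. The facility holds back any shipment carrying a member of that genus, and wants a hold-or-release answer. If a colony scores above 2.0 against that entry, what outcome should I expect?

A lone reference makes me wonder what else would match it, since identifying traits often extend to unexamined relatives. Here a sister species at around 89% genome identity can reach 2.0, and even pass both diagnostic PCRs, while distant relatives fail. Labs have had mixed results, so a species claim would need checking by sequence.

Could that substitution change my answer? It would have to turn a shipment we should release into one we hold. But the sister species is also a *Streptobacillus*, and the rule covers them all. Whichever it is, such a colony means a hold. I'll report that result as "*Streptobacillus* sp., hold shipment", with no sequencing, though a suspect colony left unidentified would need another test before release, since this library can miss distant members of the genus.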